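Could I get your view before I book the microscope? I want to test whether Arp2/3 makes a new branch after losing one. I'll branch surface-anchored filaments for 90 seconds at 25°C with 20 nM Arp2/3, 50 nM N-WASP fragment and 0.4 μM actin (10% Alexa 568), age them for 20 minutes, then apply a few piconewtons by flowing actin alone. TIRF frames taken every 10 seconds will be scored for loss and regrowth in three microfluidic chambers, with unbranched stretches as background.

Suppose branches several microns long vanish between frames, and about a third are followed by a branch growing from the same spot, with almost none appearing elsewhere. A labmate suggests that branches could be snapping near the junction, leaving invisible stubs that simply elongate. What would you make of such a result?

I'd start with what the background comparison measures. Unbranched stretches tell me how often a branch appears by chance, from leftover Arp2/3 or a captured filament. With only actin flowing and almost nothing appearing elsewhere, that contribution is small. But those stretches have neither a junction nor a possible stub, so subtracting them cannot cancel your labmate's effect.

Could snapping be common enough? It would have to account for a third of all losses, with each break falling within roughly 200 to 300 nm of the junction. Breaking actin by tension typically takes hundreds of piconewtons, whereas aged junctions let go at a few. Flow does bend a branch near its base, which lowers that margin, especially for branches pointing upstream, but the same bending also loads the weaker junction. Photodamage could cut labelled filaments too, yet it should act along their whole length. On branches several microns long, I'd then expect many visible remnants for every invisible one, rather than branches vanishing whole.

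I also notice that a stub has an ordinary barbed end, so it should almost always elongate at 0.4 μM actin. The two thirds of sites that stay empty therefore already point to junction failure, and the stub explanation needs a second, sharply localised kind of break at a comparable rate. That seems unlikely at these forces.

I would read the result as renucleation, most likely by the original Arp2/3 complex staying on the mother filament, since no replacement complex or activator is supplied. I'd book the microscope, record any visible partial breaks, and add a higher actin concentration at matched force. The regrowing fraction should rise if monomer addition competes with loss of the retained complex, whereas stubs would simply grow faster at about the same fraction of sites.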